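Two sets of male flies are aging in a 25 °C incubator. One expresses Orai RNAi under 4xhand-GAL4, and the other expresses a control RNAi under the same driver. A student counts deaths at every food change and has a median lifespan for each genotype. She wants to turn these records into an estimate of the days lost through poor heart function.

Let C be days lost through the heart. This knockdown also damages wings, probably through hand expression in wing hearts, costing another W days. Controls suffer neither loss, so approximately:

Winged control median − winged knockdown median = C + W.

Removing both wings from both genotypes on eclosion day eliminates W, and a shared clipping cost cancels:

Wingless control median − wingless knockdown median = C.

The first difference can be about 2.5 times the second, though evidence is limited, so measure both. Because this derivation assumes no other tissue contributes, cross-check C with wing-sparing tinC-GAL4.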